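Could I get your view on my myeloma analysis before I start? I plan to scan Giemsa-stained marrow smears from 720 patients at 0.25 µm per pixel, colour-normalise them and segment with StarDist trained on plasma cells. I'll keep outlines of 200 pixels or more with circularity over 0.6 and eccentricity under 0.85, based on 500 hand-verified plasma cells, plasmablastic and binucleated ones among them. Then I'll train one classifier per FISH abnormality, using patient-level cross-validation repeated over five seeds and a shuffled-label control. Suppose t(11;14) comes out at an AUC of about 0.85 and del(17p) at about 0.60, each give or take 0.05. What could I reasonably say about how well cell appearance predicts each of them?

The first thing I'd check is whether your filters discard informative cells, since a loss that differs by genotype wouldn't cancel between groups. At 0.25 µm per pixel, 200 pixels is 12.5 µm², or a circle about 4 µm across. Even a small, lymphocyte-like plasma cell of 8 µm covers roughly 800 pixels. An eccentricity of 0.85 allows a cell nearly twice as long as it is wide, and a circularity of 0.6 tolerates quite irregular outlines. Your reference cells also include plasmablastic and binucleated forms. The filters would have to remove much of a diagnostic population to change the conclusion, and these should mainly remove fragments and smeared cells.

I'd also ask whether positive and negative patients differ in slide preparation, which neither patient-level splitting nor shuffled labels would expose. To produce an AUC of 0.85, though, staining or scanning would have to track t(11;14) strongly and survive colour normalisation. Nothing you describe suggests that, and the translocation has an established association with small, lymphoplasmacytic cells, so morphology is the likelier explanation.

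Finally, the two estimates sit at very different distances from chance. If roughly a tenth of your patients have del(17p), its 95% sampling interval would be roughly 0.07 either side. Variation across seeds doesn't capture that uncertainty, so calculate intervals by resampling patients. This could blur 0.60 against chance, but it wouldn't close a gap of 0.25.

You could reasonably say that cell appearance predicts t(11;14) well in this cohort, with a positive patient outranking a negative one about 85% of the time. For del(17p), prediction is weak at best and not useful on its own, though a small association remains possible. Assuming the shuffled controls centre on 0.5, I'd go ahead with that reading. The t(11;14) model could help prioritise FISH after external validation, but wouldn't replace it.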